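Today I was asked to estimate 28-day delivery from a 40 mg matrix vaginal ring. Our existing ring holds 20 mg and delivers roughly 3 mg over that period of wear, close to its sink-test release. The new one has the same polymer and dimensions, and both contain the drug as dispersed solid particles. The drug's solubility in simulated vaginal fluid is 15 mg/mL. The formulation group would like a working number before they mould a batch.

Most people would begin with square-root scaling, which applies when diffusion through the matrix controls release. Before using it, I should consider whether the fluid could be limiting. That happens when a poorly soluble drug leaves the ring fast enough to saturate the vagina's 0.5–0.75 mL. Delivery then stops rising with loading, and each loading needs its own slowing factor from worn rings.

Here the solubility is 15 mg/mL, so even half a millilitre could hold 7.5 mg. That is more than the whole month's delivery, without allowing for any absorption. Daily release averages about 0.1 mg, and an early burst would still leave plenty of room. The agreement between wear and sink testing also fits matrix control.

I'll go ahead with the ordinary calculation. The estimate is 3 mg × √(40/20), or about 4.2 mg over 28 days. Both rings keep most of their drug, so depletion won't upset it. I'll send that figure and ask for the routine sink test once the batch is made.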